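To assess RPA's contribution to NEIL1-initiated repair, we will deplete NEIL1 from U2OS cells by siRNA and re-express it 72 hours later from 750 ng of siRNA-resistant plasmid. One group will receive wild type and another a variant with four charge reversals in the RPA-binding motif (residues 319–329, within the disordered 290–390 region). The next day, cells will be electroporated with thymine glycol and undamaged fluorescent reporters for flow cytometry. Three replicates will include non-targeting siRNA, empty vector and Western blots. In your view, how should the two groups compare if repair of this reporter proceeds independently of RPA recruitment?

Let's follow a cell through the week. It loses NEIL1 over three days, takes up the rescue plasmid, and has a day to make protein before the reporter arrives. Electroporation stresses it, but both groups get the same pulse, and the undamaged reporter accounts for general differences in uptake and expression.

We might wonder whether it's still depleted by then, since we're measuring four to five days after siRNA. Some endogenous NEIL1 may return, and NTH1 can also remove thymine glycol. Both would shrink the rescue window equally in the two groups. Knockdown commonly lasts this long, and our blots and empty-vector group will show how much window we have.

Next, does the cell receive a working variant? Four charge reversals could disrupt a folded domain, but these lie in a disordered tail outside the catalytic core, so folding and lesion excision should survive. The tail also contacts DNA and other repair partners, but we'd need a substantial loss of those functions to slow repair with plasmid-expressed enzyme available. We have no particular reason to expect that from this local change.

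So, if this reporter is repaired independently of RPA recruitment, we expect wild type and variant to give essentially the same normalised repair at comparable expression. Both should restore whatever repair is lost in the depleted, empty-vector cells, reaching about the non-targeting level or somewhat above it.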